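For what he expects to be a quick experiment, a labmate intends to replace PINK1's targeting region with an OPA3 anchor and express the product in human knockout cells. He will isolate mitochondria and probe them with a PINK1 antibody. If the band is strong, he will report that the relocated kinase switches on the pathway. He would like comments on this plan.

Scoring the PINK1 band treats delivery as proof of activity. In Flp-In T-REx HEK293 cells, this fusion builds up but yields no detectable phospho-ubiquitin, even on depolarized mitochondria. Because findings vary between laboratories, he should run it beside wild type in his cells, with and without CCCP, accepting it only if it signals at depolarized wild-type abundance. For the main experiment, he should attach the HSP60 presequence (residues 1–27) to everything from PINK1's Ile111 onward, apply 10 µM CCCP for 3 hours, and base his report on phospho-Ser65 ubiquitin, expecting roughly wild-type levels.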